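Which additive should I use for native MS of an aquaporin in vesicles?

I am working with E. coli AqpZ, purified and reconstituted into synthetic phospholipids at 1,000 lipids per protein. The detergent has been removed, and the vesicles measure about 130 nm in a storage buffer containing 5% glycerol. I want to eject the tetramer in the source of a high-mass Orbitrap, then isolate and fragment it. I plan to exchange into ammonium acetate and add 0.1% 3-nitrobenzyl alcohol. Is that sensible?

Yes, go ahead with that plan. The reason to depart from it arises with vesicles made directly from cell membranes. Those hold only about 30–50 lipids per protein and tend to aggregate, so 5% glycerol is useful as a stabilizer and can provide all the supercharging they need.

You reconstituted at 1,000 lipids per protein. Your bilayers are not crowded with protein, and there is at least twenty times as much lipid to disperse. That is the kind of sample for which the stronger agents are used.

1. Exchange the vesicles into ammonium acetate as usual, removing the storage glycerol along with nonvolatile salts.
2. Repeat the size measurement by light scattering to confirm that the exchange has left a uniform population.
3. Add 3-nitrobenzyl alcohol to 0.1% and mix gently. Keep a little sample without it as a reference.
4. Establish a steady nanospray. Use the same emitter aperture and position between samples, since the initial droplet size influences supercharging.
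5. Raise the in-source activation gradually until protein charge states emerge from the lipid background. Keep the collision cell low during surveys, because the tetramer has to be free before it reaches the quadrupole for isolation.
6. Compare the measured mass with that of four subunits, allowing for bound lipids. If free monomers dominate, reduce the activation.
7. Isolate a well-resolved charge state and fragment it, combining electron capture with collisions if your instrument allows. Average until the fragments support an identification.
8. In a separate acquisition, eject a subunit by collisions. Confirm that the masses and charges of the monomer and remaining trimer add up to those of the precursor.

Your conditions are suitable when the intact tetramer is resolved without collision-cell activation and its signal lasts through the acquisition.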